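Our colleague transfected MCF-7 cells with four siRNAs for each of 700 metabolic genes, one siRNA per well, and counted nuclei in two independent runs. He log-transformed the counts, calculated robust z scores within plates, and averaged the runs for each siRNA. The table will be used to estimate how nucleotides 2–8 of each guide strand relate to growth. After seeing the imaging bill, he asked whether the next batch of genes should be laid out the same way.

He should keep this layout. The expense of one well per siRNA is questionable when a screen only has to rank genes. In that case, pooling the four and running duplicates can give a comparable list with a quarter of the wells, though the evidence is divided and a local comparison of the two formats is advisable.

Here the analysis concerns guide positions 2–8, the seed region, so every measurement must be traceable to one sequence. A mixed well would combine four seeds in a single count and obscure the differences he intends to estimate.

His processing is also suitable, provided most siRNAs on each plate have modest effects. He should confirm that the two runs agree, retain one averaged score per siRNA, and group those scores by seed. For seeds shared by siRNAs against several unrelated genes, he can compare the group's scores with the rest of the library. A consistent shift suggests a seed effect, whereas a seed represented only once says little. The next batch can proceed unchanged.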